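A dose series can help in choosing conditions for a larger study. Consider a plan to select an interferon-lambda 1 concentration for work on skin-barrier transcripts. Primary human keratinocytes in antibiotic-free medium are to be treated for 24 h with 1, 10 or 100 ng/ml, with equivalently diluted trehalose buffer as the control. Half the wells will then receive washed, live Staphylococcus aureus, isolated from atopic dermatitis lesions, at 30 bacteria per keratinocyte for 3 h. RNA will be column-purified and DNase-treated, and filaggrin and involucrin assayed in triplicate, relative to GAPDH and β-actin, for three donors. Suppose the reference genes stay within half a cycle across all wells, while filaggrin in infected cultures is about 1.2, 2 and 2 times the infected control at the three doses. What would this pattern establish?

Filaggrin mRNA reaches the assay only from cells still attached at harvest. Bacterial damage could remove cells selectively or degrade their RNA, but a twofold artefact would require substantial, dose-dependent losses. That is unlikely over three hours with washed bacteria and steady reference signals, and inspecting the monolayers and RNA yields would check it.

On the column, some bacterial RNA may accompany the human RNA. It will not amplify with human-specific primers, and it dilutes target and references equally. DNase removes genomic template, while general losses during purification and reverse transcription largely cancel. At the final division, half a cycle of reference drift could contribute at most about 1.4-fold, enough to explain 1.2 but not 2.

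If consistent across donors, the pattern establishes that interferon pretreatment roughly doubles relative filaggrin mRNA in infected cultures, with little demonstrable effect at 1 ng/ml and a plateau by 10 ng/ml. The sensible choice for the larger study is therefore 10 ng/ml, the lowest tested dose giving the full response. The uninfected wells will show whether this is general induction or prevention of a bacterial decrease. Involucrin must be read separately, and protein levels and barrier function remain untested.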